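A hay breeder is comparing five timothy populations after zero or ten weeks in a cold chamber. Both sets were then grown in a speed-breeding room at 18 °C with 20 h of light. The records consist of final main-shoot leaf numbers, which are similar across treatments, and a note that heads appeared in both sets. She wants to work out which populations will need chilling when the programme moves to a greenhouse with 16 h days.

The 20 h day is the telling detail, because it can replace cold in northern timothy that would need chilling at 16 h. The right test follows from how each observation arises.

A head reflects cold and daylength together. Very long days can bring unchilled plants to flower, whereas 12 h days can hold back even chilled ones. The comparison therefore belongs at 16 h and 15–20 °C, with 20 h kept only as an additional treatment.

A leaf total is roughly the rate of leaf production multiplied by its duration. In winter cereals, the switch to flowering ends production, so fewer leaves mean an earlier switch. A timothy shoot can also finish with few leaves without flowering, perhaps through stalling or diversion of growth to side tillers. Equal totals can thus hide opposite outcomes, and her populations remain undetermined. She must observe heading directly, recording dates, proportions and non-heading plants for about 100 days.

To isolate the effect of cold, she must vary its duration while holding later conditions equal. Vegetative plants accordingly receive 0, 2, 10, 12 or 15 weeks of short days at 4–6 °C, staggered to end on one date.

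A stem can form nodes beneath a vegetative apex, so tillers need three classes: vegetative, elongating and generative. Dissection settles doubtful cases. Since main tillers saturate before side tillers, she calculates the following for each group separately:

Generative percentage = 100 × generative tillers ÷ all tillers in that group.

The categories follow, each stated for 16 h. Heading only after cold means cold-requiring, earlier or fuller heading means facultative, and equally fast, complete heading means unresponsive. Saturation lies where further cold improves neither dates nor percentages. No heading at all calls for a retest in longer days.

Finally, growing conditions can shift the outcome, and the evidence behind these settings is slight. She should include known northern and southern checks, verify that they differ as expected, and run the test twice.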